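When does seeing nothing mean that nothing will happen? Cells sensitive to the DNA-damaging drug illudin S copy their DNA almost normally immediately after treatment. Their defect becomes clear about three hours after washout, probably because the drug must be activated before it causes lesions.

Some mouse marrow progenitors yield hardly any dendritic cells at the customary one-week harvest, yet become productive by the third week, probably because their route includes several intermediate stages. Both measurements are timed for a faster process than the one under study.

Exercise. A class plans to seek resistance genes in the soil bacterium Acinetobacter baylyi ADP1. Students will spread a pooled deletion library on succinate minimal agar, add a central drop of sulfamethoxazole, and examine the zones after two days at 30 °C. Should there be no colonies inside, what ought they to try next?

Solution. Two days is ample for uninhibited cells, but the cells of interest face the drug. The inspection matches the immediate DNA measurement or the customary harvest, and a slowly enlarging colony matches the delayed response. The class could wrongly decide that no deletion protects.

They should go on incubating. Sulfonamide-resistant E. coli mutants can require about a week, compared with 48 hours for other antibiotic classes. Whether ADP1 behaves similarly needs checking. Withhold the verdict, count library and parent-only plates daily for a week or longer, and collect colonies when the gap between them no longer widens.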